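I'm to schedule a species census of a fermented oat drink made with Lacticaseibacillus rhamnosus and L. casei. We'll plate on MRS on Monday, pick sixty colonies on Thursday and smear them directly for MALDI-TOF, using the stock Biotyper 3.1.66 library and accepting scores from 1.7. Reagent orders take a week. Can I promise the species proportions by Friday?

That date assumes every name is final, although I'm accepting modest matches among close relatives. A library search returns whichever entry fits least badly. With a rough measurement or an unrepresented strain, a neighbour can probably win even against a species with many entries.

My likely intruder is L. zeae. I'd be tempted to count it as its closest relative, L. casei, which has one reference spectrum against thirteen for L. rhamnosus. Yet for directly spotted supplement isolates on this library, L. zeae at 1.7–2.0 most likely means L. rhamnosus. That comes from one laboratory, so in an oat drink it's only a suspicion. If it holds, I'd inflate one starter at the other's expense.

So I'll order L. rhamnosus primers today, choosing a pair known to exclude L. zeae and L. casei. I'll need those two and L. paracasei as negative controls, and L. rhamnosus as the positive. Friday's figures will be provisional. The following week is for testing every weak L. zeae call for L. rhamnosus first, and confirming positives by an independent assay before I recount.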